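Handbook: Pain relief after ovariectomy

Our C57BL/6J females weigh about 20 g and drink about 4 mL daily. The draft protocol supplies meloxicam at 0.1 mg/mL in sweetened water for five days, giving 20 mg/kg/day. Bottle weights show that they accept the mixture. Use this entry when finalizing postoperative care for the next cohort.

1. Withdraw this regimen. Five days at this dose can inflame the stomach and intestine and cause marked weight loss or peritonitis, with females at particular risk.

2. Calculate daytime carryover as 0.5^(hours ÷ half-life), because mice drink chiefly after dark. At 2.3 hours, meloxicam's half-life leaves only 3% after twelve hours without drinking. Good bottle weights therefore conceal levels below the estimated therapeutic range. That range comes from dogs and cats, so daytime pain is plausible but unproven.

3. Choose a replacement with the veterinarian. Carprofen has better support in water, but confirm that it relieves ovariectomy pain.

4. Cover surgery and early recovery separately. One subcutaneous 5 mg/kg meloxicam injection sustains estimated therapeutic levels for only about six hours, and frequent repeats risk toxicity.

5. Validate any untested replacement. Collect plasma as each light and dark phase ends, on early and late treatment days, to expose troughs. Examine gut histology, since injured mice can look well.

6. Include treated, unoperated controls, because drug effects on grip, running and temperature can mimic pain.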